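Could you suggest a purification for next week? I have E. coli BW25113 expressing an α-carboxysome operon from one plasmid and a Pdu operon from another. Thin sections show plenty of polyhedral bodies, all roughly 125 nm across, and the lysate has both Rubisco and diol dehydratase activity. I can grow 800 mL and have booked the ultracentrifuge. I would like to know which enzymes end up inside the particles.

The usual choice would be one gradient for everything of that size, but it could make a packaged enzyme look unpackaged. Each compartment's procedure can recover its own activity with none detectable from the other, even when their shells share proteins.

Divide your culture into two 400 mL portions while the cells are intact.

Take the first through the standard carboxysome protocol. Sonicate in TEMB buffer with 10% CelLytic B, clarify at 12,000 × g and pellet at 47,000 × g. Run a 10–50% sucrose gradient at 105,000 × g for 30 minutes, then locate particles by immunoblot.

Take the second through the standard Pdu protocol. Lyse gently with B-PER II, lysozyme and DNase I in the high-KCl propanediol buffer. Clarify at 12,000 × g, pellet at 20,000 × g for 20 minutes, and wash.

Don't merge the recipes, because nobody knows what makes them selective. Measure Rubisco and dehydratase in each product, and trace any missing activity through the discarded fractions. The evidence comes from one host, so confirm selectivity in E. coli by putting single-operon strains through both protocols.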